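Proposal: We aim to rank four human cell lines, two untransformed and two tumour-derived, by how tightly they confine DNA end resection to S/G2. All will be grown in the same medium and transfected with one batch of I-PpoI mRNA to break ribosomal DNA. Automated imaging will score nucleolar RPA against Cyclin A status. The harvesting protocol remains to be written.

Review: This ranking rests on a difference that develops after a stimulus and need not last. Given time, slow responses make up ground, and if they do so unequally, identical handling won't cancel the bias. Holding yeast in meiotic arrest restores chromosome pairing structures in some mutants but hardly at all in others, probably through continued DNA breakage, and so scrambles their order.

Here the slow responders are G1 cells. They have little nucleolar RPA during the first 2 hours and begin gaining it around 4, possibly because the nuclease keeps reopening repaired sites. The extent varies between lines. At 6 hours, a line with strict early control but strong late G1 signal could rank as your laxest.

Base the ranking on early resection, where stage dependence is visible. Harvest every line at 0, 1, 2, 4 and 6 hours, and plot RPA-positive cells as a share of γH2AX-positive cells for each stage. For each line, use the earliest point with comparable damage in both stages and S/G2 RPA above the inactive nuclease background, probably 1 to 2 hours. Tabulate G1 resection after prolonged exposure as a second, distinct property.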